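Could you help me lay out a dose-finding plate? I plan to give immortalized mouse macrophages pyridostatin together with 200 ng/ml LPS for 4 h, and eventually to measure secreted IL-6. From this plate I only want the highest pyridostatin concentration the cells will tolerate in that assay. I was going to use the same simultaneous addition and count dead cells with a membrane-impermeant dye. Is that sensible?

Most people would first copy the cytokine assay's co-treatment, and here that is correct.

Copying it causes trouble when the aim is to confirm G-quadruplex stabilization. In at least one immortalized mouse macrophage line, simultaneous LPS removes the rise in BG4 antibody staining that pyridostatin otherwise produces, so an active ligand looks inactive. Your plate counts dead cells, and the toxicity of the combination is exactly what you need to know. Leaving LPS out could mislead you, because that line tolerates up to 100 µM pyridostatin alone for 4 h, whereas doses above 25 µM are toxic with 200 ng/ml LPS.

Prepare 0, 6.25, 12.5, 25, 50 and 100 µM pyridostatin, keeping the vehicle constant, and add each together with LPS. Include vehicle wells without LPS as a baseline and killed cells to check the dye. At 4 h, count live and dead cells, including any that have detached, and repeat on separate days.

Run the titration with LPS present, and take forward the highest dose whose viability matches LPS plus vehicle.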